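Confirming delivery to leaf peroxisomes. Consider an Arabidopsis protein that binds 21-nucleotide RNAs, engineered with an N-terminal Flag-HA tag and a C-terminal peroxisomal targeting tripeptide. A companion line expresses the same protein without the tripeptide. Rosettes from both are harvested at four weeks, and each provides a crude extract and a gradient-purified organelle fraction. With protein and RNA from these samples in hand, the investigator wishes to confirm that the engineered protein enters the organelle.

The best evidence is what the protein leaves behind. Assay a known RNA partner in replicate preparations, and accept import if it accumulates in peroxisomes only with the tripeptide, given comparable marker recovery and its presence in both crude extracts. Do not demand the enrichment typical of resident enzymes. An efficient tagged carrier may blot strongly in crude extract yet faintly in organelles, even when the antibody recognizes the protein itself. Few fusions have been examined, so determine loads by titration, allotting more peroxisomal protein to the fusion than to the marker.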